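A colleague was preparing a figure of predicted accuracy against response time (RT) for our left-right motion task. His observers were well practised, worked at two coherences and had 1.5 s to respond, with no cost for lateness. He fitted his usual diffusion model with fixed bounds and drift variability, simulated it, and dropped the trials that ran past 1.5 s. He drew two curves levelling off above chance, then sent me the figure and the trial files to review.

The figure assumes that the window merely removes slow trials. But observers who know a window can lower their evidence requirement throughout the trial, even when lateness is free. I would expect almost no omissions and an early accuracy peak followed by a gradual descent to about chance at 1.5 s. The two coherences should converge, with the easier one losing more. His endpoints could be some 20 percentage points too high.

I recommend the following revision.

First, tabulate omissions by observer and coherence, and compare them with the share of simulated trials he dropped. Raising drift variability can pull late accuracy toward chance, but only by leaving too many trials unfinished.

Second, fit each observer's single-trial accuracy at each coherence with logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). Require b1 ≥ 0 to accommodate premature guesses, and search a grid for the breakpoint a with the smallest squared error.

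Third, read each curve at 1.5 s and give the group confidence interval. Averaging the slowest responses would overstate the endpoint. The case for urgency needs steep decline, near-chance deadline accuracy and rare omissions all at once.

Fourth, test the extrapolation. The RT tail should be smooth, and the same regression applied to his fixed-bound simulations should not falsely arrive at chance.

Finally, fit a rival model in which both accumulators receive the same rising urgency signal, which amounts to collapsing the bounds. Keep drift variability in both models, and estimate the signal's offset and shape without assuming they are optimal. Judge predicted omissions and late accuracy as well as BIC, which is barely moved by the few late trials.

Not every lab finds this pattern, so these checks should decide the figure. His design resembles those that support it, but I wouldn't carry the expectation over to unfamiliar, subsecond, very long or often missed deadlines.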